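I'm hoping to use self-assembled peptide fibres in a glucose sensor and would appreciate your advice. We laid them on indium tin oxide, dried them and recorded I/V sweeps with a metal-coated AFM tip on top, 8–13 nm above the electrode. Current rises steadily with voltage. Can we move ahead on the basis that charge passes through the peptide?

Hold off until you have run references. Stray tip–electrode current can make insulators look conductive across as much as 20 nm, far exceeding tunnelling range. Findings vary among labs, and your limit could be much smaller, so check it.

Sweep vaterite and gold particles bracketing your fibre heights, with the same substrate, tip type, settings and dry conditions. Plot zero-bias dI/dV against measured tip height. Credit the peptide only above the point where vaterite becomes undetectable and gold stays conductive. If your fibres fall short, they remain unresolved, so try thicker, continuous peptide.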